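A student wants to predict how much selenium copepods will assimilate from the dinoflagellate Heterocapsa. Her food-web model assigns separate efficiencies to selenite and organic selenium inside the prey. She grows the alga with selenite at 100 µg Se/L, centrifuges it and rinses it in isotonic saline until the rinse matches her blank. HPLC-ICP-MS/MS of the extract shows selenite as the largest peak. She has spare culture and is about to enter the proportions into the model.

Such proportions come from extracting an entire pellet, which includes cell contents, medium caught between cells and anything adsorbed to their surfaces. Selenite from all three places elutes as one peak.

**Are her proportions ready for the model?**

They are not. A blank-level rinse shows only that saline has stopped removing selenite. More may still be bound, and it would be assigned to the cell interior. The model would then apply the selenite efficiency to too large a share of the prey's internal selenium, skewing the prediction.

**How should she prepare the spare culture?**

She should add phosphate to every wash, since it frees more selenite, probably by competing for surface sites. The recipe is 0.6 M NaCl, 2.4 mM NaHCO₃ and 25 mM sodium phosphate, at pH 7.5 and ice-cold. Calcium and magnesium are omitted because they can precipitate phosphate. She should keep harvesting by centrifuge, for which 5,700 × g for 20 minutes at 4 °C is suitable. She then suspends the cells in the wash in a 5 mL tube, recovers them at 3,800 × g for 10 minutes at 4 °C, and removes the fluid. Immediately after the third wash, she freezes them in liquid nitrogen.

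**How will she know that the new inputs are sound?**

The conditions are not known to be best for her alga, so she must examine cell extracts. She splits one pooled culture to compare one, two and three washes in the presence and absence of phosphate, and checks selenite by standard addition. Per cell, selenite should approach a floor while organic selenium barely changes. A continuing fall warrants another wash, whereas a fall in both suggests leaking or lost cells and a need to alter salinity or spin force. She can then recalculate the proportions, labeling the selenite as putative and wash-resistant and treating its internal location as a model assumption.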